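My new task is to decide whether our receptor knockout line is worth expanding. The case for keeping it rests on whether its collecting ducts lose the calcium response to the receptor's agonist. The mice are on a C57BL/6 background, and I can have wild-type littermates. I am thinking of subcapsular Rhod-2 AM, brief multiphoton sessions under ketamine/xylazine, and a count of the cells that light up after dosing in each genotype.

That count could mislead me in both directions. An unloaded cell would look like a successful knockout, while a spontaneous peak, which can be about threefold, would look like a surviving response.

Loading comes first. Going under the capsule would leave me with barely any duct signal, and adding sulfinpyrazone would not help. I will book the micropuncture rig and give each kidney 10 µM Rhod-2 AM through a fine pipette, at 5–10 nl/min for 15–20 minutes. Even that loads unevenly, so I will drop the responder count and follow well-labelled cells.

Both genotypes need agonist and vehicle groups, since I should not assume their resting activity is alike. My pre-dose recording will last as long as the post-dose one. I will summarise changes in peak height and frequency per mouse, and close with a positive control that acts independently of the deleted receptor.

I will recommend expanding the colony if the agonist's effect over vehicle is clearly smaller in knockouts than in littermates, while knockout cells still answer the positive control.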